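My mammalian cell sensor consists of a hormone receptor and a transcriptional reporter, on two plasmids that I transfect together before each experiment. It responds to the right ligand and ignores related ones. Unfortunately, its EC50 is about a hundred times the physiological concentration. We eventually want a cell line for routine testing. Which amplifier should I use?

You may not need one. Transient expression can cost as much sensitivity as you are missing. Uneven copy number is the suspected reason, so don't count on adjusting DNA amounts.

Move the receptor, and ideally the reporter, into selectable Sleeping Beauty vectors and deliver them with transposase. After around ten days of selection, run full dose curves on the bulk population beside your present setup and compare EC50 values. The evidence covers too little ground to predict your gain. Choose an amplifier only if stable cells still miss physiological concentrations.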